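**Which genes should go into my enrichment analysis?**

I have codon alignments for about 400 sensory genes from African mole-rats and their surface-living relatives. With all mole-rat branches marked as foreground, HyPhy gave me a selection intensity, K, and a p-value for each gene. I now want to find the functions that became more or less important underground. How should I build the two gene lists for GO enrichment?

First retest each major mole-rat lineage separately, because your genes could land in the wrong list. A pooled K can be significantly above 1 through one lineage's influence while another, equally subterranean, is relaxed.

Choose groups from the deepest supported splits, keeping several branches in each. Run RELAX on every group against the same explicit surface reference, leaving other mole-rats unlabelled, and correct for multiple testing. Use the pooled classification where the K estimates agree in direction. Put conflicting genes into lineage-specific lists according to their significant results, then run enrichment.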